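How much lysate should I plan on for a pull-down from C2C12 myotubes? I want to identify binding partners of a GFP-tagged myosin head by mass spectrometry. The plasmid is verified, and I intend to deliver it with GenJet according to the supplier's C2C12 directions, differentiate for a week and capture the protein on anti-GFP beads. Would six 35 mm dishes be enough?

**Best answer:** Change the transfection before counting dishes. Those directions treat trypsinized cells in suspension, which leaves few myotubes and little bait. Use an attached monolayer, roughly 95% confluent.

Complex 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes. Replace the dish's medium with a separate 200 µL of serum-free DMEM, add the complexes and incubate for 20 minutes at 37°C. Add 2 mL growth medium, wait 3.5 hours, then rinse and start differentiation. Blot one dish on day 7 to estimate how many you need.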